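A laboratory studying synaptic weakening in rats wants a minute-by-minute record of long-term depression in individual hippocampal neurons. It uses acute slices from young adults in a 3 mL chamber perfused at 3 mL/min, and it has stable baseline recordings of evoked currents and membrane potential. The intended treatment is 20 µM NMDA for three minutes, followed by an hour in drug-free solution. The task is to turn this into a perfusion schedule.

Begin with what the neuron experiences. In a mixed chamber of volume V and flow Q, washout follows dC/dt = −QC/V, giving C = C₀ exp(−Qt/V). Here, over a third of the NMDA remains after one minute, and 95% clearance takes three. Tissue clears later still.

Receptor current depends on both agonist and relief of magnesium block. An already depolarized neuron can therefore keep passing current as NMDA falls, sustaining its own depolarization. This probably explains why some cells never recover after washout. Excluding them may favor resistant neurons.

Since dilution is gradual, a prompt ending requires receptor blockade. Since blockade throughout induction prevents depression, it must come immediately afterward.

The schedule is thus 3 minutes of NMDA, 5 minutes of 100 µM APV from a primed, delay-matched line, and then drug-free solution. Include 1.3 mM magnesium and 1 mM ascorbate throughout, which reportedly improve cell health. Give controls APV alone.

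These amounts come from mouse slices and are not proven optimal, so verify both repolarization and lasting depression in pilot rat recordings.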